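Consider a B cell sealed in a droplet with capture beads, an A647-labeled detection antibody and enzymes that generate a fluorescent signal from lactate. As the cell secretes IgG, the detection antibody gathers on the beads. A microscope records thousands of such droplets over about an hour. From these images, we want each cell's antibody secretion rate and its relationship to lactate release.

Secretion only moves probe within the droplet, so whole-droplet intensity I should stay constant apart from photobleaching. Now let only a fraction f of the dye remain fluorescent. If loss is uniform, bead brightness B becomes fB and droplet brightness D becomes fD. Their ratio remains B/D until background and noise take over. The ratio can thus look plausible while the measurement fails, whereas I falls with f. This gives the score to compute before any secretion rate:

Loss (%) = 100 × (first I − lowest subsequent I) / first I.

Next, ask what lowers f. Live cells and lactate mix together can do so, apparently through oxidation, sometimes in over half of occupied droplets. Since both are required, cell-free standards cannot establish compatibility. The essential comparison is the same live cells with and without mix, including the most activated condition, imaged about every ten minutes throughout the assay.

Occupied droplets without mix define ordinary variation, so flag losses above their median plus three standard deviations. Then test other explanations. Neighboring empty droplets reveal photobleaching, cell-free complete mix with added lactate tests the reaction alone, and inspecting flagged images exposes tracking or stitching errors. If oxidation is responsible, about 10 mM N-acetylcysteine, given for 30 minutes beforehand and included with the complete mix, should return flagging to baseline. It may disturb cells and lactate chemistry, so use it only for diagnosis.

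A failed reporter says nothing about secretion, so flagged IgG is unmeasurable rather than zero. Failure is also selective, leaving cells that release less lactate and possibly more IgG. It follows that you should report the flagged fraction per condition, compare unflagged secretor frequencies and rates with the parallel run without mix, and use that run for population IgG when fading is common.

The evidence covers one dye, one kit and mouse B cells. Test other combinations, including replacement dyes, the same way.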